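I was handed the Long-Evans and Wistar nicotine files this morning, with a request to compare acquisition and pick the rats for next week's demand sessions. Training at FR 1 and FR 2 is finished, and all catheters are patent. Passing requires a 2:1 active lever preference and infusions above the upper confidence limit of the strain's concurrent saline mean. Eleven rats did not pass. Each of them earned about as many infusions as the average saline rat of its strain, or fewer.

Could stopping these eleven distort the strain comparison? That happens when rats take substantial nicotine while pressing both levers, since they may discriminate once infusions become expensive. I would carry such animals into escalation and count them as late acquirers if they did.

But all eleven are at or below saline intake, judged against their own strain's controls. None failed on lever preference alone, so further testing would add little. I will record them as non-acquirers, compare the FR 2 proportions as planned, and book demand sessions for the rats that passed.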